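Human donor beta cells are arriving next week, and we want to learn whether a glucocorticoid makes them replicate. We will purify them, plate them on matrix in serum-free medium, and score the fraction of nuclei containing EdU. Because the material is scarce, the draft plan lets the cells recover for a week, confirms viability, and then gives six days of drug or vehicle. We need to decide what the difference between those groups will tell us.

Consider what produces an extra labeled nucleus. A living cell must be responsive when the drug arrives, then reach S phase while EdU is present. Roughly,

extra labeled fraction = fraction responsive at first dose × fraction of those recruited during the pulse.

An inactive drug makes the second factor zero, but an unresponsive culture makes the first zero, and the images look alike. Viability measures neither factor.

In purified adult rat beta cells without serum, glucocorticoid responsiveness lasts through day 3 but can vanish by day 6. That evidence is thin and has not been established for human cells, so test the recovery week before adopting it:

1. Split each donor's preparation, treating one part on days 1–7 and another on days 7–13.
2. Give each part its own vehicle wells, and refresh medium and drug every three days.
3. Supply EdU for each part's last 72 hours.
4. Subtract the matching vehicle fraction.

Exposure and pulse lengths are now equal, so an effect in the early part alone implicates culture age. In that case, reach later endpoints by prolonging early treatment. If both are flat, verify dose, glucose and staining, remembering that human cells may simply not respond.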